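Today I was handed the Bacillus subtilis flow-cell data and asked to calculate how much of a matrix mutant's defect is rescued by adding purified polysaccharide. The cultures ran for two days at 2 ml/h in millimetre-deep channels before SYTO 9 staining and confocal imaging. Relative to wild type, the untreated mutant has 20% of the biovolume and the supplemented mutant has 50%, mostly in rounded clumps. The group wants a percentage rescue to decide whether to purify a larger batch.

A quick answer of (50 − 20)/(100 − 20), or about 38%, could credit the polysaccharide with biofilm that does not exist. This flow may leave loose cells behind, so both mutant values are uncertain. If the supplement only makes cells clump and settle, it would still look like rescue. I cannot tell from these stacks how much is attached.

I need another run ending in a flush. I will step up the flow in spare wild-type channels until drifting cells are gone and biomass plateaus without structures breaking off. Every channel then gets that same rate and duration, in complete medium at growth temperature. I will photograph fixed positions in transmitted light on either side of the flush, return to 2 ml/h, and stain with SYTO 9 and propidium iodide.

Provided the wild type holds and the remaining clumps are viable, I will calculate (supplemented − untreated)/(wild type − untreated) from retained biovolumes. I will report washed-off material separately, since some could be fragile biofilm. The larger purification should wait for that result.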